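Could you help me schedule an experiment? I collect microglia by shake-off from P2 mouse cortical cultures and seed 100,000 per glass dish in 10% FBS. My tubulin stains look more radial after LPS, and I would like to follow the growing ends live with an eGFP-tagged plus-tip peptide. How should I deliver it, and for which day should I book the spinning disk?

Book it for two days after adding single-stranded AAV-DJ carrying your reporter under CBh. This standard capsid enters such cultures readily, so mRNA, an evolved capsid or a week's wait should be unnecessary. Use 5 × 10^4 genomes per cell, which is 2.5 µL per dish at 2 × 10^12 genomes/mL. Expect dim, uniform labeling that tracks well, without a detectable rise in inflammatory markers. Success varies between labs, so first confirm comets in a spare dish and compare Il1b, Nos2 and Ptgs2 in virus-only and untreated cells.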